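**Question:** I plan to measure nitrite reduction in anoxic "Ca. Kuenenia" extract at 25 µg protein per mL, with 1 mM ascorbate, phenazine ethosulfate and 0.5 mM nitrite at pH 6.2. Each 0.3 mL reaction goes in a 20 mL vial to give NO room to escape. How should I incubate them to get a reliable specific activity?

**Best answer:** Abiotic nitrite reduction is the usual fear, but that risk comes with lower pH or ascorbate above 2 mM, so ordinary blanks will do.

Think instead about your aim of letting a product escape, which invites any step that speeds its exit. A step chosen for one effect brings others along, and their sum can go against you.

Here that step would be shaking. Extra headspace helps, probably by removing inhibitory NO, so shaking ought to help too. Yet Kuenenia assays give lower activity when shaken, and you would risk reporting too small a number. The evidence is limited, and neither the cause nor the size of the loss is known.

Keep the large vials and leave them standing at 30 °C in the dark. NO should diffuse out of so shallow a layer within minutes anyway. Sample over two to four hours, expecting roughly 60 µM nitrite consumption per hour, and use the linear, blank-corrected slope. Shake only if a direct comparison with standing vials shows a benefit.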